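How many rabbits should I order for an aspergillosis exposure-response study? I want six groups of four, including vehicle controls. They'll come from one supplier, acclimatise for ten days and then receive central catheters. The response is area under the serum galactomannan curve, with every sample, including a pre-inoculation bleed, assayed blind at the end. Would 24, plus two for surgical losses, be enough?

**Best answer:** Your count assumes that everyone who completes the study yields a usable measurement, yet the sample that could establish this is read last. Whenever subjects can arrive with the outcome signal already raised, that order of work turns replaceable subjects into permanent gaps.

Some rabbits have persistently high galactomannan without being infected, and the cause is unknown. Their curves have large areas however well the drug works. Keeping them understates efficacy and tends to inflate your exposure target, while dropping them empties small groups unevenly. If a third are affected, a group of four has a 41% chance of ending with two animals or fewer. That prevalence rests on thin evidence, though, and your supplier's stock may be clear.

So let screening set the order. Assay a first batch during acclimatisation, before any surgery. Fix a cutoff in advance, starting from an index of 0.5 and checking it against your uninfected animals. Rebleed positives and replace those that persist. If a fraction p fails, expect to screen 24/(1 − p), which is 36 on average at one-third, with extra for chance and surgical losses. Repeat the assay within a day before inoculation, and randomise only once it's read. The later samples can still wait for your blinded run.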